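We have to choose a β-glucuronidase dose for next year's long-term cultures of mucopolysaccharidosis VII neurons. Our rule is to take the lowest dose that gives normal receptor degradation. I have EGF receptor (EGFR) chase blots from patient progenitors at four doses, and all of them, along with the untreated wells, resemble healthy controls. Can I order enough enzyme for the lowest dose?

Hold the order, because an assay showing no defect cannot rank rescue. Patient neurons can degrade EGFR normally yet retain the lipid-raft receptor CAR until given enzyme, while progenitors clear both.

Repeat the titration in differentiated neurons, including healthy and untreated wells. Chase EGFR with EGF and, separately, CAR with canine adenovirus type 2 fiber knob. Calculate each actin-normalized signal as a percentage of baseline, and choose the lowest dose at which both match healthy cells. Evidence for this pattern is limited, so first verify that your untreated neurons retain CAR.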